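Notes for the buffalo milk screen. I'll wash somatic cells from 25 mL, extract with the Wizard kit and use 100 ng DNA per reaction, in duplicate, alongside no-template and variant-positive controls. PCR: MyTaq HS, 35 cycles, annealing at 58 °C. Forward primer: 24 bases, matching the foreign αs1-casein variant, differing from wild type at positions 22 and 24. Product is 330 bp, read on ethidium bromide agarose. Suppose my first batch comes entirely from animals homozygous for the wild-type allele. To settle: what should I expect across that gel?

Let's follow the forward primer into a wild-type reaction. During setup the hot-start polymerase is inactive, so loose pairing at room temperature produces essentially nothing. After denaturation, the primer meets roughly 30,000 copies of the locus in our 100 ng of DNA. At 58 °C its first 21 bases can pair perfectly, so we should assume it binds. What matters is its 3′ end, where both the terminal base and the third base from the end are mismatched. The polymerase finds a frayed end, and because this Taq enzyme lacks proofreading, it cannot trim back to a paired base.

Could it extend anyway? Occasionally it will, and the resulting strand carries the primer sequence, so its descendants amplify normally. We can estimate the margin. A true carrier should become visible at roughly 23 to 26 cycles, so wild type needs a delay of about ten to twelve cycles, or a few thousandfold discrimination, to remain invisible at 35. A single terminal mismatch can fall short of that. A second mismatch so close by usually suppresses extension much further, which is why allele-specific primers are often designed this way. The exact margin depends on the bases involved, but a faint leak is the less likely outcome, and bands as strong as the positive control are less likely still.

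We might also get empty lanes because milk residues inhibit the reaction. Washing and extraction make widespread failure unlikely, and it would not change the appearance of this batch, although an empty lane alone does not prove that its DNA was amplifiable.

So we expect no 330 bp band in either duplicate from any animal, none in the no-template control, and a clear 330 bp band in the variant-positive control. Any diffuse primer-dimer near the bottom of the gel does not count as a positive.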